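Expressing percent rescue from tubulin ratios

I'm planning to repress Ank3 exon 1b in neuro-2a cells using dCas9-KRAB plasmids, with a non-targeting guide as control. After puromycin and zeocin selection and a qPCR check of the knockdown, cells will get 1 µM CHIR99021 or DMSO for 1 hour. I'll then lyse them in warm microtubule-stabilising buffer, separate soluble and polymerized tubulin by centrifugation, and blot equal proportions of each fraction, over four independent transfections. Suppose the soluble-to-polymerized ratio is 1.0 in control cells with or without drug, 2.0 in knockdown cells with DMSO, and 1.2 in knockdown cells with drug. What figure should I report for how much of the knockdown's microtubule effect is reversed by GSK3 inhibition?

I'll begin with the size of the effect. Knockdown raises the ratio from 1.0 to 2.0, and the drug removes 0.8 of that 1.0 increase. Since the drug leaves control cells unchanged, I have no general stabilising effect to subtract.

Could CHIR99021 simply be restoring Ank3 expression? To explain this much rescue, it would have to overcome dCas9-KRAB repression and replace much of the missing ankyrin-G within an hour. The gene spans hundreds of kilobases, and at roughly 2 to 4 kilobases per minute, transcription alone would use much or all of that hour, before export, translation and protein accumulation. By comparison, GSK3 inhibition changes substrate phosphorylation within minutes, and dynamic microtubules turn over in minutes to tens of minutes. A downstream effect fits the timing comfortably, whereas re-expression does not.

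Next I wonder how much the scale matters, because a ratio stretches as the polymer pool shrinks. With equal proportions loaded, ratios of 1.0, 2.0 and 1.2 correspond to 50%, 33.3% and 45.5% polymerized tubulin. The drug therefore recovers about 12.1 of the 16.7 percentage points lost, or 73%. Log ratios give about 74%. Neither pool is close to running out, and these differences don't alter the conclusion, although they do mean I should name the measure.

I would report that GSK3 inhibition with CHIR99021 reversed 80% of the knockdown-induced increase in the soluble-to-polymerized ratio, calculated as (2.0 − 1.2)/(2.0 − 1.0). I'd give the underlying ratios alongside it, and use about 73% only if describing recovery of the polymerized fraction itself.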